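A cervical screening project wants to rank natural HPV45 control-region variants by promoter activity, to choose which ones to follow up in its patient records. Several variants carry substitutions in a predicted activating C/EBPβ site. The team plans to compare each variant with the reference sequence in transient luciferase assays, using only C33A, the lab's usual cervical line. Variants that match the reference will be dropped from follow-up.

Question 1. How could this ranking mislead?

Variants with a damaged site could tie with the reference. In HPV18 and HPV33, disabling an activating C/EBPβ site costs about three quarters of reporter activity in HeLa, yet little or none in C33A. Whether HPV45 does likewise needs testing.

Question 2. Would stimulation by overexpressed C/EBPβ LAP show that C33A is suitable?

No. LAP stimulates the HPV33 promoter in C33A even though the site mutation hardly registers. If the line's scarcity of the remodelling enzymes BRM and BRG1 is what hides the site, other sites that rely on them might be hidden too.

Question 3. What should the team do before ranking?

Labs report differing results, so it should check its own stocks. It should transfect the reference and site variants into C33A and HeLa in parallel about three times, ideally with a known activating-site mutant and its wild-type partner, and calculate variant-to-reference ratios within each line. If C33A shows the losses, the team can rank there. If only HeLa does, it should rank in HeLa, label the differences as dependent on cell type, and keep those variants in follow-up.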